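Dear student,

One hydroxyl group distinguishes tyrosine from phenylalanine, so swapping them usually imitates an unphosphorylated protein. In the tail of one bacterial kinase, however, the swap imitates phosphorylation, probably because that hydroxyl also helps hold neighbouring subunits together.

Similarly, replacing phosphorylation sites with alanine in a flexible protein region can weaken a partner's grip nearby, probably by altering the edges of its binding site. The phosphates then seem more important than they are. Each edit removes more than its designer intended.

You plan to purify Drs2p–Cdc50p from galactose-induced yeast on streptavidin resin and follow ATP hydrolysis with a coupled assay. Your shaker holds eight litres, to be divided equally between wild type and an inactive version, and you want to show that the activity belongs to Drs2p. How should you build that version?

Your catalytic residue, like those phosphorylation sites, may support something else. Here the vulnerable property is abundance. A scarce mutant would bring along less of any associated contaminant, whose activity you could then mistake for Drs2p's.

No analogy identifies the safe residue, so you simply need to know this: changing the phosphorylated aspartate, as in D560N, severely reduces expression of both subunits. It reportedly weakens their association, though that isn't a proven explanation. Choose E342Q in the dephosphorylation motif, which retains Cdc50p and gives wild-type yields without the specific ATPase activity. Start with small cultures, blot equal membrane protein for both subunits, and confirm matching pilot yields before filling your shaker.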